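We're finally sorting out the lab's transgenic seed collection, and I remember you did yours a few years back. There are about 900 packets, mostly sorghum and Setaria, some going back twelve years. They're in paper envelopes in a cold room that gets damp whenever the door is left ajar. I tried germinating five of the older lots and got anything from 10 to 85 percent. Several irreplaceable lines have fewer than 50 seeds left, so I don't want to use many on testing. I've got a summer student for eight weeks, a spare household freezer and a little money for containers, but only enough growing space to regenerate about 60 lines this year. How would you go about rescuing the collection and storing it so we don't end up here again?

I'd dry everything, seal it and freeze it this summer, without waiting for germination results. Damp is probably your main problem, and both crops keep for decades when dry and frozen.

Have the student spend the first two weeks recording each packet's line, age, approximate seed count and whether it's replaceable, moving packets straight into gasketed boxes with roughly their own weight of silica gel. Dry at 15 to 20°C for two to four weeks, refreshing the gel as needed. They're ready when a hygrometer sealed overnight with the seed alone reads about 15 to 25% humidity. Don't freeze them damp.

Pack the envelopes into heat-sealed foil laminate bags or gasketed jars with indicating silica, and store at about minus 20°C, preferably in a manual-defrost freezer. Keep working stocks separate, and put duplicates of key lines in another building approved for transgenic seed. Always let containers reach room temperature before opening, or moisture condenses on the seed.

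During weeks three to six, test 20 to 25 seeds from the important, well-stocked lots, oldest first, at 25 to 30°C. Hold dried seed over water in a closed box for a day beforehand to limit imbibition injury. Setaria can be dormant, so firm, ungerminated seeds deserve dehulling or liquid smoke before you write them off.

Skip testing the scarce, irreplaceable lines and give them the first regeneration slots, so that sowing is the test. Start about ten seeds each on damp paper and transplant every seedling. If none emerge, try sterile culture or embryo rescue, practised on expendable seed, before risking more. Give the remaining slots to unique lines with the worst germination, holding about ten for retries. Bag the heads and confirm the transgene.

Use the last fortnight to finish packing and map the freezer. From then on, nothing goes in without being dried and logged. Fit a temperature alarm, check the silica yearly, and retest a few plentiful lots every five years.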